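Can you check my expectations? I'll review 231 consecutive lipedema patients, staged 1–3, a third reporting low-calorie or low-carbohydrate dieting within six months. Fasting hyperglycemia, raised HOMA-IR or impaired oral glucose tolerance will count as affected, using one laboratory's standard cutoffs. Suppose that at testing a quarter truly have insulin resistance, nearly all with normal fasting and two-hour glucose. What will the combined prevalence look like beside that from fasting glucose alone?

It helps to follow a beta cell in one of your insulin-resistant patients. Overnight, it secretes extra insulin to restrain the liver, and it succeeds, so fasting glucose looks normal. When the glucose drink arrives, it works harder again and brings glucose down by two hours. Its effort shows in the insulin concentration, which only HOMA-IR captures among your criteria.

Would dieting put that cell in a different state on the test morning? Calorie restriction can lower fasting insulin within days, while ongoing carbohydrate restriction can blunt the response to a sudden load and raise two-hour glucose. However, dieting within six months often won't mean dieting that week, and the acute effects fade soon after normal eating resumes. More decisively, your quarter is defined at testing, with nearly all having normal glucose, so any improvement from dieting is already included. To erase the contrast, dieting would have to conceal most cases, yet only a third of patients report it. False positive tolerance tests might add a few cases. I'd report dieters separately as a check, while keeping them in the main estimate.

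Once the blood is drawn, its cells keep consuming glucose, at roughly 5–7% an hour in an unpreserved tube, and hemolysis releases an enzyme that degrades insulin. Both lower HOMA-IR, but routine prompt handling should move only borderline results, and nothing you describe suggests unusual delays.

You should expect the combined prevalence to be much higher: roughly a quarter, or about 58 of 231 patients, against probably a few percent by fasting glucose alone. HOMA-IR will supply most of the difference, with the tolerance test adding little. The exact figure will depend on how well your laboratory's HOMA-IR cutoff tracks true resistance. Report the three components separately, so readers can see that most affected patients have compensated insulin resistance with normal glucose.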